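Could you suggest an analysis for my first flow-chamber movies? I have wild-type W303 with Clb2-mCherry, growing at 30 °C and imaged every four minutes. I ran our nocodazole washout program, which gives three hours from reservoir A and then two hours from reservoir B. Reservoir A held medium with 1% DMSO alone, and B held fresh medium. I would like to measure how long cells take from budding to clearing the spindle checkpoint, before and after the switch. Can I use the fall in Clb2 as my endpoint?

The detail that matters is that reservoir A contained only solvent and medium. Your cells kept their microtubules and went through ordinary mitoses, so yes, you can use the fall in Clb2.

Three hours in nocodazole itself would have left them with detached kinetochores to recapture after the switch. Under those conditions, degradation commonly begins while the checkpoint is still signalling, and you would need to see Mad2 in each cell to interpret it. Your run involved no such arrest, so I would work with the channel you have.

1. Correct any stage drift, especially around the valve switch, and track each mother together with its bud. Note the first frame in which the bud is visible.

2. Measure background in an empty part of the chamber for every frame, since the two media may fluoresce differently. Subtract it from the mean intensity of each pair.

3. Apply a short moving average. Three frames is a reasonable starting point at your sampling rate.

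4. For each cycle, mark where Clb2 turns from its peak into a continuing descent. Use one rule for the entire movie, and disregard brief dips caused by loss of focus.

5. Subtract the budding time from that onset time. This is your interval, and its endpoint follows shortly after checkpoint satisfaction.

6. Sort the intervals into those completed before the switch, those spanning it and those begun afterwards. Flag cycles cut short by the end of the recording, because silently dropping them favours fast cells.

7. Give the median and spread for each group, and repeat on other days before trusting a small difference. Each individual time is uncertain by at least a frame.

In your methods, say that these were solvent-treated cycling cells and that passage through the checkpoint was timed by the onset of Clb2 degradation.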